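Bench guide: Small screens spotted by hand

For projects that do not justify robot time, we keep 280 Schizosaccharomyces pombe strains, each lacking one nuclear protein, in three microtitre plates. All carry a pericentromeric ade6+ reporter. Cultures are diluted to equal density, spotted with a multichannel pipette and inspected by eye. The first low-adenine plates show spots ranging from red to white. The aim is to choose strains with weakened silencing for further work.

1. Spot the cultures onto adenine-free PMG too, because reporter expression permits growth there.
2. Incubate at 32°C for about five days, until sir2Δ outgrows wild type, so that mild defects show.
3. Sort growth into four classes, from strong to wild type, and keep the top two entirely. Both readouts catch severe defects, but middling growth is several times richer in known silencing genes than middling colour.
4. Let pigment neither add nor remove strains, since pinkness predicts poorly.
5. Check where your known silencing mutants fall, as this cutoff has had little testing.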